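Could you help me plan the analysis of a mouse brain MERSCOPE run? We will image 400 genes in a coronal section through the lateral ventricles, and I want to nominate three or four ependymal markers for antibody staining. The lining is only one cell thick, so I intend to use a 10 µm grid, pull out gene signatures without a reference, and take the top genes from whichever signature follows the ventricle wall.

What catches my eye is that you need several genes from one signature, yet plan cell-sized bins with a few hundred targets. In that kind of mouse brain data, independent component analysis at 10 µm can leave something like a third of its components with one contributing gene. Such a component might trace the ventricle nicely and still give you no shortlist. At 40 µm these components are much less common, and even scattered populations such as endothelial cells remain detectable.

1. Sum the transcripts in 40 µm squares, excluding squares with fewer than five.
2. Normalize all 400 genes with sctransform and calculate 100 FastICA components.
3. Set each component's sign so that its largest absolute weight is positive, and keep those whose kurtosis is greater than 3.
4. Convert each component's gene loadings to z-scores by subtracting their mean and dividing by their standard deviation. Genes at least 3 from zero are its contributors.
5. Name the components using their contributors and maps, reject the uninterpretable ones, and cluster on what is left.
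6. Find the component that lines the ventricles, and examine the raw transcript map of each strong positive contributor.

That last inspection matters because a 40 µm square also takes in tissue beside the lining. This width is a sensible start, though it has not been shown to be the best one.

If you cannot tell ependyma from the subventricular zone or choroid plexus, repeat the same steps at 20 and 10 µm. Note how many components have a lone contributor, but base your choice on whether ependyma and the expected scattered cell types keep several coherent markers and the clusters stay recognizable. Take the finest grid that meets both conditions. If the lining is already distinct at 40 µm, stay there and choose your antibodies from that component's positive contributors.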